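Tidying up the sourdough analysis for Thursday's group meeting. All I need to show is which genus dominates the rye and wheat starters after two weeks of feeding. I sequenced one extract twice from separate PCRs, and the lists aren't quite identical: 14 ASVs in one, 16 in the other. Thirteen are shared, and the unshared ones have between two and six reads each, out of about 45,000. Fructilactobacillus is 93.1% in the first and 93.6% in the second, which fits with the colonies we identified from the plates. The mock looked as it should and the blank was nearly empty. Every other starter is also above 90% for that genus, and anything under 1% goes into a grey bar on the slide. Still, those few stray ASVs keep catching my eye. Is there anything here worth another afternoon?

No, your result is ready for Thursday. The duplicates agree to half a percentage point, the controls behaved, and the plates support the same answer.

The four unshared ASVs are each at most about 0.013% of a library. At that level, a rare sequence can easily be picked up in one PCR and missed in the next, and the occasional PCR or sequencing error survives denoising. Slightly different lists are expected, and identifying the strays couldn't change which genus dominates.

Leave them in the grey bar and label it "Other (each <1%)". Plot just one of the duplicates, or their mean, so that starter isn't counted twice. The slide can say "Fructilactobacillus dominates both rye and wheat starters after two weeks, with over 90% of reads in every starter." If anyone asks about reproducibility, tell them that separate PCRs of one extract gave 93.1% and 93.6%.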